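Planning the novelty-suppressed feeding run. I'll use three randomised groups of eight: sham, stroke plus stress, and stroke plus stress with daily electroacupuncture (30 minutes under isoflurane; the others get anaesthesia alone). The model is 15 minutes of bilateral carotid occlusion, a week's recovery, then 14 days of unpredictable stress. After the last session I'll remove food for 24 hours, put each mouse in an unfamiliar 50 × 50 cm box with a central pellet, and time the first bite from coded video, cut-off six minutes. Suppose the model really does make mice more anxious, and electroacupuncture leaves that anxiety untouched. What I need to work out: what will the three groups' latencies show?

I can trace the latency from hunger built during the fast, through crossing the exposed floor, to a bite recorded before the cut-off.

At the source, stress or electroacupuncture could alter appetite. To mimic a rescue, treatment would need to make mice appreciably hungrier than untreated ones. But a 24-hour fast is a strong drive for any mouse, anaesthesia is matched, and stimulation ended a day earlier, so I expect any remaining difference to be modest.

During the approach, motor impairment could add time. However, the pellet is only seconds away, and three weeks after brief carotid occlusion mice can generally walk and bite adequately. Most of the delay should be hesitation.

At scoring, anything beyond 360 seconds is lost. That could compress the model's effect, but would hide it only if many shams also timed out.

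I therefore expect shams to bite soonest, with both model groups taking longer and resembling each other, so electroacupuncture shows no rescue. I would treat non-feeders as censored and record weight loss and five-minute home-cage intake immediately afterwards, to check that hunger was comparable.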